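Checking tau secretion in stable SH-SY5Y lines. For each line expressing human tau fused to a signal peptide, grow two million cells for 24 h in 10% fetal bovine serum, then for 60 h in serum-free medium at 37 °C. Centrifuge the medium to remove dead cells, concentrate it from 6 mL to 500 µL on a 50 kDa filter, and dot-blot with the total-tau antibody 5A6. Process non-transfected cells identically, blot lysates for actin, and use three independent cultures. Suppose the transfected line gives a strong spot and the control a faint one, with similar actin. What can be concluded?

The main alternative to secretion is leakage from cells that die during 60 hours without serum. Spinning removes the bodies but leaves their released tau, and neither lysate actin nor the non-transfected control measures that leakage, since the control has much less tau to spill.

It helps to compare the two sources. As a rough estimate, two million cells contain a few hundred micrograms of protein, so tau at 0.1% would be a few hundred nanograms. SH-SY5Y cells generally tolerate a few days without serum, and if 10% lysed they would release a few tens of nanograms. A signal peptide, meanwhile, directs tau into a pathway that usually exports protein within hours. Even if the cells exported their tau content only once a day, you would collect two or three times the cellular pool, about 25 times the leakage. For lysis to dominate, export would have to be very inefficient or death extensive. Similar actin argues against a large loss of cells specific to the transfected line.

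The filter also deserves a thought, because tau is at most about 46 kDa before modification and your cutoff is 50 kDa. However, tau is disordered and behaves like a much larger globular protein, so a good share should be retained during the twelvefold concentration. Any loss would weaken the spot and could not create the difference you describe.

You can reasonably conclude that the transfected line releases tau into the medium well above the control level, most likely by secretion as designed. The faint control spot is consistent with endogenous tau or background. The blot does not establish the secretion rate, the route or whether the tau is full length. Measuring LDH in the medium and comparing the fraction released with that of tau would directly confirm that leakage is minor.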